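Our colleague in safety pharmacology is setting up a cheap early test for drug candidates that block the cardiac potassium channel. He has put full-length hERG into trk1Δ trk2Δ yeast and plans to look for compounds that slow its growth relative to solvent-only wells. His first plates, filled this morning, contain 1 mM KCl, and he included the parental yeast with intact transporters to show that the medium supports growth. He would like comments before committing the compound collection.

A blocker can only be detected if there is channel-dependent growth to block, and 1 mM KCl is roughly five to ten times too low for that. hERG opens on depolarisation, so it is probably mostly shut at the very negative membrane potential of yeast, although that explanation is untested. The parental strain offers no reassurance, because it grows on trace potassium.

Before adding compounds, he should grow washed hERG and empty-vector cells in the screening medium, solvent included, at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. He should follow them for four to five days at room temperature and calculate each rate as the slope of ln(blank-corrected OD) against time. The screen belongs just below the empty vector's growth threshold, where the difference in rates is largest and reproducible. That will probably be 5–10 mM.

Experience with hERG rescue varies between labs, so he must confirm the window himself. He should also check that a known blocker slows growth there but spares it at 100 mM.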